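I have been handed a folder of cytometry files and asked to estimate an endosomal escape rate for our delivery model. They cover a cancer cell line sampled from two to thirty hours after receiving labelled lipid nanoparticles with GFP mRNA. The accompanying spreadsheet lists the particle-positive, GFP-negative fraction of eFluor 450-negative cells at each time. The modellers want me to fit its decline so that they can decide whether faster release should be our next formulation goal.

A quick fit could turn cell death into an escape rate. Particle-damaged cells stay loaded, barely express and may later disappear, while eFluor 450 might admit about half as live. That estimate rests on HeLa alone, so I need our own check.

I will back-gate the non-expressers at every time, looking for low forward scatter, and request matching unfixed samples stained with propidium iodide and Annexin V, plus absolute counts. I will report shifted, stain-positive cells as toxicity and fit only the stain-negative main population, checking whether cell loss still explains the decline.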